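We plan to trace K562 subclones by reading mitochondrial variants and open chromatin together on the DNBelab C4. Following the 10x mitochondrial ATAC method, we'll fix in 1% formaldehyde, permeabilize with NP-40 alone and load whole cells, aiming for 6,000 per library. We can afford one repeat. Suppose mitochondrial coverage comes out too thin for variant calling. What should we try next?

The usual suspect would be mitochondria discarded during nuclei isolation, but you are loading whole cells, so I would look elsewhere.

Your preparation was developed for one instrument and will feed the reactions of another. A treatment that preserves cells by bonding their molecules together can also leave DNA harder for enzymes to copy. One system's chemistry may cope with that, but its tolerance doesn't travel with the recipe.

Here formaldehyde links protein to DNA, and the C4 polymerase has to work on that material after encapsulation. Obstruction at this step is an unproven explanation, but the shortfall is known: expect only 10–20% of fragments to be mitochondrial. You could easily spend your repeat on more reads from a poor library, or merge subclones whose distinguishing variants went unseen.

Change the fixative before adjusting its concentration or sequencing deeper, ideally in your first run. On C4, methanol, which makes no crosslinks, gives around 60% mitochondrial fragments or a little more in cell lines, along with better transcription start site enrichment. The evidence covers few cell types, so confirm the yield in yours.

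Resuspend washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS, and continue with 0.1% NP-40 buffer for 10 minutes on ice.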